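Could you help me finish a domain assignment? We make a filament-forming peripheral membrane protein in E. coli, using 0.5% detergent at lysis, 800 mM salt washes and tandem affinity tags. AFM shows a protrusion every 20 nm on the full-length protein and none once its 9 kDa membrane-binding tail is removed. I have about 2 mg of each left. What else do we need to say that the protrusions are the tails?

Spend some of each stock on lipid analysis. Bacterial lipid can apparently survive such purification, and lipid attached to the tails would share their spacing and disappear with them.

Extract both constructs and a buffer blank with chloroform and methanol. Use mass spectrometry to look for E. coli phospholipids and leftover detergent, checking sensitivity with a lipid spike. If lipid appears, strip it with CHAPS, dialyze and rescan. Protrusions that leave intact protein and return with added lipid are probably lipid. Sensitive negative assays and a fixed, tail-sized volume favor protein.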